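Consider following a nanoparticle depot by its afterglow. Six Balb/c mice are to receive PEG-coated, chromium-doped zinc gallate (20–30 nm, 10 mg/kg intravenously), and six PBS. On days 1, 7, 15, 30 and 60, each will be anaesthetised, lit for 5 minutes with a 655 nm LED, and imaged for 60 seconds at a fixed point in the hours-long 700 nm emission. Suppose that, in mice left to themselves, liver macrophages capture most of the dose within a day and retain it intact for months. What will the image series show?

The treated mice will show a glow over the upper abdomen, centred on the liver, from day 1 through day 60, with broadly similar intensity at each session. The PBS mice will remain near background.

Although the afterglow lasts only hours, each image follows a fresh charge. Red light penetrates tissue well enough to excite chromium ions in the particles and refill some of the traps that store energy, and the resulting 700 nm emission passes back out readily. The crystals are not consumed or appreciably bleached by this cycle. Any charge left from the previous session will have faded, and the fixed illumination and delay sample the same point on the decay curve every time. Tissue autofluorescence dies away once the LED is off.

Five brief exposures to red light under anaesthesia should do little to the macrophages or their cargo. Posture and growth will cause some scatter in brightness, but the series will faithfully show a depot that forms early and stays in place.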